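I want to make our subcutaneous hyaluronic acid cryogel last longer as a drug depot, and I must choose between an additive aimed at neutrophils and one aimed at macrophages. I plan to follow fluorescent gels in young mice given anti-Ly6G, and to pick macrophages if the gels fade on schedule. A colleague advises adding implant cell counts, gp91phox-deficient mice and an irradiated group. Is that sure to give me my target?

Yes, it will tell you whether the depletion is interpretable and whether breakdown needs the phagocyte oxidase. Choosing the cell takes another experiment.

Your original plan would send you toward macrophages without evidence. These gels fade almost on schedule under depletion, but roughly a sixth of their neutrophils remain even when blood is nearly clear.

Start by counting neutrophils in and around depleted and isotype-control implants, on day 1 and near the control half-life. Stain Ly6G intracellularly, since treatment masks it on the surface. If any remain, their role stays open.

Then follow gels for two months in gp91phox-deficient mice and matched controls, and expect very little breakdown without the enzyme. After irradiation and marrow transplantation, expect breakdown to start around three weeks, as neutrophils arrive. Both interventions also affect macrophages.

To choose a target, delete gp91phox separately in neutrophils and in monocytes and macrophages. An unchanged curve clears neither, because each might suffice alone. Hold off on the additive for now, and pursue a lineage if its deletion slows degradation.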